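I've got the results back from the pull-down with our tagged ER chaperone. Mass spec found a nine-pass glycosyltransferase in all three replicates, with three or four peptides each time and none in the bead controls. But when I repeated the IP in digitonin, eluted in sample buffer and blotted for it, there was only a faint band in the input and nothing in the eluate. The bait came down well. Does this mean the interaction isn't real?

No. Three clean replicates are good evidence, and a blot that barely detects the input could easily miss a small co-precipitating fraction.

1. If you boiled the beads, the glycosyltransferase may have aggregated. Eluting in SDS sample buffer at 37°C for 20 minutes usually avoids this, though even that can be too warm for a very hydrophobic protein. Compare fresh input boiled, warmed or left at room temperature for 45 minutes, and elute whichever way gives the clearest band.

2. Detection may be too weak. Use three to five times more lysate, or start from microsomes, and load most of the eluate beside an input dilution series.

3. If the mass spec used another detergent, return to it, and check the digitonin pellet for unextracted protein.

If it stays blank, try DSP crosslinking before lysis, a reciprocal IP or targeted mass spec. Include an unrelated ER membrane protein as a specificity control.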